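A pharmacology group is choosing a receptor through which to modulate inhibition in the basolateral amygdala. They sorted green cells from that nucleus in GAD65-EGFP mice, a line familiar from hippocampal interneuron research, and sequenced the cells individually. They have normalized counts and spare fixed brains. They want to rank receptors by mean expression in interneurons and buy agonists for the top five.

The telling detail is that this reporter was used in the basolateral amygdala, where its hippocampal selectivity fails and perhaps a third of fluorescent cells are glutamatergic.

A sorter accepts both classes because both contain EGFP, however clean the sort. Let q be the excitatory share, and let a receptor's mean expression be E in those cells and I in interneurons. The pooled mean is

M = qE + (1 − q)I.

With q near one third, a receptor absent from interneurons still scores E/3. An abundant principal neuron receptor could thus top the ranking.

To recover I, assign each cell using Slc17a7 against Gad1, Gad2 and Slc32a1, then average only the confirmed inhibitory cells. Show excitatory expression alongside, and check whether the top five survive adding ambiguous cells.

Support for the one-third estimate is limited, so stain several spare brains for CaMKII and interneuron markers. Divide green cells positive for CaMKII by all green cells inspected, and compare that with q. Tissue processing can explain some difference, but q near zero warrants checking annotation and cell recovery before ordering anything.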